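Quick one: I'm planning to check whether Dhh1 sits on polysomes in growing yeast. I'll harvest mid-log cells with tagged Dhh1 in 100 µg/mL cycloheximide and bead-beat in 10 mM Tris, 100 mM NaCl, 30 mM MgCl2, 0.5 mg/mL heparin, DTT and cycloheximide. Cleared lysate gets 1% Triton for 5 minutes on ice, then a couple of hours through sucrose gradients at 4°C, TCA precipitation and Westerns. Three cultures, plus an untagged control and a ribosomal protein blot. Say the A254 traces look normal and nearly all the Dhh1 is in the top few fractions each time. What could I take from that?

If I imagine wrongly concluding that Dhh1 stays off polysomes, which step would have fooled me? The traces and ribosomal blot show that ribosomes stayed on mRNA, and the untagged control shows that the band is Dhh1. None shows that Dhh1 stayed bound after lysis.

Cycloheximide holds ribosomes in place, but does nothing to hold a DEAD-box helicase, whose grip on RNA depends on its nucleotide state and partners. Here it is diluted without added ATP into 0.5 mg/mL heparin, a polyanion that competes for RNA-binding proteins. It then spends two hours in a gradient, where anything released is left behind. Even a bound half-life of twenty minutes would leave under 2% attached, and I'd expect this interaction to be shorter-lived than that. Loss during handling is therefore likely, and it would recur in all three cultures.

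I could conclude only that Dhh1 doesn't stably co-sediment under these conditions, which leaves its association in cells open. I'd crosslink the culture briefly before lysis, starting with roughly 0.25% formaldehyde for five minutes, quench with glycine, omit heparin and run uncrosslinked cells alongside. Heavy Dhh1 that appears with crosslinking and shifts lighter with RNase would support association with polysome-sized RNA complexes.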